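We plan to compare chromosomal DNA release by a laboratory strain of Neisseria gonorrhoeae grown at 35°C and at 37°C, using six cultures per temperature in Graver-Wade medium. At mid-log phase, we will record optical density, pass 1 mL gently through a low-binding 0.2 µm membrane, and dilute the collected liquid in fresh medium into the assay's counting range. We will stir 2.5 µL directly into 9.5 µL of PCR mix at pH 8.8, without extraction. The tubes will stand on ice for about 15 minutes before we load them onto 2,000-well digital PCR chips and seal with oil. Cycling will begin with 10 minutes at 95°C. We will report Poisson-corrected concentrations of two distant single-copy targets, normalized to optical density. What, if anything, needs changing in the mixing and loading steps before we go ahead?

My first worry is that gonococci autolyse readily in alkaline buffer, so 15 minutes at pH 8.8 could release DNA that I would mistake for release in culture. But that requires cells in the tube, and the 0.2 µm membrane has already removed them. Gentle filtration limits breakage, and the low-binding material limits loss.

So what does reach the mix? I expect free double-stranded DNA, possibly secreted single strands if the strain has the type IV secretion system, and small membrane vesicles. Vesicles might open in the mix or on heating, but their DNA had already left the cells, so it belongs in a measurement of total release.

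Next I wonder whether one molecule could be counted twice. If a duplex separated before loading, its strands could enter different wells. However, pH 8.8 on ice is far from denaturing, and the 95°C step comes after sealing, when both strands are confined together. A duplex and a single strand each give one positive well.

Could copies instead travel together and be undercounted? An intact, polyploid diplococcus would deliver several to one well, but again those are gone. A long fragment might carry both targets, yet it carries only one copy of each, so each target's Poisson correction still holds. Dilution and stirring should disperse the free DNA adequately, and modest shearing would seldom cut within a short amplicon.

I also consider what accompanies the DNA. A nuclease could pass the filter and find magnesium in the mix, but it is diluted, cold and has little time to act. The cold also limits stray polymerase activity. Medium makes up 2.5 ÷ (2.5 + 9.5), or about 21%, of the reaction, which is appreciable. Still, Graver-Wade is a defined medium, diluting in it keeps that fraction identical for both temperatures, and endpoint counting tolerates moderate losses of efficiency.

I would leave the mixing and loading steps as written. I am fairly confident that they will give a fair comparison of filterable chromosomal copies per unit optical density at 35°C and 37°C.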